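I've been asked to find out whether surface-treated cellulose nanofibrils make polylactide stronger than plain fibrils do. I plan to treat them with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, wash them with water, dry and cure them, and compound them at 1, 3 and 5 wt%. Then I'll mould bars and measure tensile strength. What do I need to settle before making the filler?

The reaction pH comes first. I'd normally use pH 4 for a silane, but with a water wash ahead of the cure, that leaves at least one kind of nanofibril essentially bare. I could end up comparing plain cellulose with plain cellulose. At pH 8, those same fibrils become positive and hold their silane through water and ethanol washes.

For each gram of dry cellulose, I'll put 33 g of 3 wt% suspension in 133 mL methanol. Separately, I'll add 83 mL of 42 wt% silane to 333 mL water, adjust to pH 8 and mix for 2 h at room temperature. The two get stirred together for 24 h, followed by centrifuging, thorough water washing, freeze-drying and 1–3 h at 110–150 °C.

I should expect particles of about 10 µm, so I'll look for them on the fracture surfaces.

Our fibrils may behave differently, so I'll first make a little at each pH, wash with water and ethanol, and compare the infrared bands near 2850 and 1467 cm⁻¹ with untreated material. Unless the acidic batch keeps them, I'll make the filler at pH 8, scaling up once its bands are confirmed.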